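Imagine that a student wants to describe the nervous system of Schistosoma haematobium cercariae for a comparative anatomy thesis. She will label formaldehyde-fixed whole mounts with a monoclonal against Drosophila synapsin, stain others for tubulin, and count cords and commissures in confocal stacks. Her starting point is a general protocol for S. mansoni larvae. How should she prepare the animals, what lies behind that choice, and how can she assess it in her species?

She should begin without Proteinase K treatment. In S. mansoni cercariae it impairs synapsin staining and often erases neural tubulin labeling while protonephridia remain stained. In her species, this is an effect to anticipate and check for, since it could lead her to undercount nerves.

**1. What should she do at the bench?**

For synapsin, she should fix for 2 hours in 4% formaldehyde (final) in artificial pond water, then permeabilize for 20 minutes in PBS with 1% SDS, omitting post-fixation. After rinsing, blocking and primary incubation, she washes and applies peroxidase-conjugated secondary (1:100) for 2 hours at room temperature. She washes for 2 hours more and develops with fluorescein tyramide (1:50). This works in S. mansoni and is a sensible first attempt here. For tubulin, she keeps a 20–25 minute fix and omits the digest with its SDS and post-fix.

**2. Why does the treatment hide nerves, and does the answer alter her plan?**

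The enzyme probably cuts the epitopes that the antibodies recognize. The cause is unsettled, however, as the treatment also involves SDS and a second fixation, and either might be responsible. Her plan stays the same, because the synapsin recipe's success in S. mansoni does not depend on which account is correct.

**3. How could she find out whether digestion is acceptable in her animals?**

She can divide one fixed batch between the full treatment and a mock missing only the enzyme, and prepare reference animals with the long fix and 1% SDS. All are stained for synapsin and imaged identically. Weakness confined to digested animals implicates the enzyme, which she should omit. If the mock is weak too, she adopts the entire reference protocol. If everything is weak, she checks the antibody and detection. Equally good staining permits digestion for that antibody and detection method alone. Unless she sees that outcome, she should keep her synapsin samples undigested, along with all her neural tubulin samples.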